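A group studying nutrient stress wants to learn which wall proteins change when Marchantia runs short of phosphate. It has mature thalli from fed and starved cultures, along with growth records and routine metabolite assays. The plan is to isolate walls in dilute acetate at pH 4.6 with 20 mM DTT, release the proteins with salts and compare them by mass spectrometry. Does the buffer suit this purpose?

The answer follows from what happens when cells rupture.

First, phenolics meet oxidases, and the products can attach to proteins and obscure them from analysis. Marchantia can blacken at total phenolic levels that other plants tolerate, probably because its walls retain phenolics and its oxidases are plentiful.

Second, DTT acts through its thiolate, whose fraction is 1/(1 + 10^(pKa − pH)). With a pKa of 9.2 at pH 4.6, that is about 1 in 40,000, so 20 mM supplies only around 0.5 µM. This suggests adding a reductant that stays active in acid, such as tris(2-carboxyethyl)phosphine (TCEP).

Third, the dark products persist through gel filtration, so protection must precede rupture.

Therefore, supplement the grinding buffer for both cultures with fresh 10 mM TCEP, 20 mM DTT and about 1% polyvinylpolypyrrolidone, which adsorbs phenolics. Restore pH 4.6, since TCEP hydrochloride is acidic, and only then homogenize.

This mechanism is plausible but unproven, and the dose is not optimized. Confirm on spare mature thalli that extracts stay light brown and give sharp gel bands.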